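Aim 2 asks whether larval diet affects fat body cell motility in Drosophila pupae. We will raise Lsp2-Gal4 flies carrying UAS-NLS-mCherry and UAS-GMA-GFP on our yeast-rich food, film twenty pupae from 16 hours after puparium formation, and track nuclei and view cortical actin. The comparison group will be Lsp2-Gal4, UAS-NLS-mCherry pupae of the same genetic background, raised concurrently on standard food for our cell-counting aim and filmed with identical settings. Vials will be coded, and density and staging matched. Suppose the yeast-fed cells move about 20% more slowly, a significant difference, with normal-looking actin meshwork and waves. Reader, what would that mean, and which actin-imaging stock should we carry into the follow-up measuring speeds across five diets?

Several of the usual explanations for a spurious speed difference are already covered in your design. Rich food changes developmental timing, but you stage from puparium formation and match the groups. Crowding is controlled, concurrent rearing handles incubator drift, and coded vials protect the tracking. Identical imaging settings should equalize light exposure. Larger, fattier cells might move more slowly, but that would be part of a dietary effect.

The difficulty is that your groups differ in genotype as well as food. Only the yeast-fed animals express GMA-GFP, which is the actin-binding domain of moesin fused to GFP. It is often well tolerated, but here a strong fat body driver puts it into cells that propel themselves using cortical actomyosin waves. Decorating those filaments could alter their turnover or compete with the proteins linking cortex to membrane. Rich food might also raise Lsp2-driven expression, making the reporter dose itself dependent on diet. A second UAS construct could dim the nuclear signal too, though that is unlikely to matter for such large nuclei.

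The normal-looking meshwork and waves cannot clear the reporter. You see them only in cells that contain it, with no reporter-free actin image for comparison, and a 20% loss of speed need not produce any visible defect. Statistical significance cannot separate two factors that always occur together.

For the follow-up, switching to Lifeact or another actin-binding probe would reopen the same question. Your endpoint is speed, which nuclear tracking already supplies.

The slowdown would not establish a diet effect, because GMA-GFP itself might slow the cells. I am sure of the confound, but unsure whether the reporter actually contributes. Carry no actin-imaging stock into the speed study. Use Lsp2-Gal4, UAS-NLS-mCherry alone on all five diets, including the standard and yeast-rich foods.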